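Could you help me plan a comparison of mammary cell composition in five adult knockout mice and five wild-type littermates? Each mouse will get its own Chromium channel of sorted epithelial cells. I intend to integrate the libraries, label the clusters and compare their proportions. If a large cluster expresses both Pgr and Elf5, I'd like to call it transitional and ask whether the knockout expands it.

Treat it first as suspected doublets, two cells per barcode. In this tissue, some clusters mixing hormone-sensing and alveolar markers bear doublet signatures even after sorting, at sizes far beyond what loading predicts.

Why so many? Probably neighbors stay attached through dissociation, though that is an inference. Your decision rests on the cluster's properties and doesn't require settling the cause.

Here is a workable plan. Before integrating, cluster each mouse alone and score the cell cycle. Keep clusters with singlet-level counts or their own markers, such as Mki67. Check whether DoubletFinder calls pile up in the mixed cluster, using a 20% expected rate, pN = 0.25 and a per-sample pK. Next, average the two parents' mean normalized profiles and correlate that with the cluster's mean. Use at least 0.99 as a working criterion, and compare each parent alone too.

Drop the cluster as putative doublets only if it has high counts, no distinctive markers, concentrated calls and a matching mixture. Merge the mice, repeat at 10%, and compare genotypes on what remains.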